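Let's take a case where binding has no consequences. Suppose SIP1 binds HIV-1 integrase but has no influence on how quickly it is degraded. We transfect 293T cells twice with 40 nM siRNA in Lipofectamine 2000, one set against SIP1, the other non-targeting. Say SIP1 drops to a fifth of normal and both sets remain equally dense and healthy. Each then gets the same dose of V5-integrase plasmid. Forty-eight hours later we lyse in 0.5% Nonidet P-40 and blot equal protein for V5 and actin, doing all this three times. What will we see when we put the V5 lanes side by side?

The amount of integrase in each lane reflects how fast it is made and how fast it is destroyed. We have stipulated that SIP1 leaves destruction alone, so we need only consider production. Could two rounds of siRNA transfection leave the cells worse at taking up or expressing plasmid? They could, but both sets received the same lipid and the same amount of RNA on the same schedule, so that burden falls on both lanes.

To open a gap, the SIP1 siRNA itself would have to impair expression. SIP1 does help assemble spliceosomal snRNPs, but these particles are long-lived, a fifth of the protein remains, and our cells are as dense and healthy as the controls. That gives us little reason to expect a general loss of expression large enough to show on a blot. With the same plasmid dose, lysis and loading, we should recover the same amount of integrase.

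We will see V5 bands of about equal intensity over matching actin bands, with ordinary transfection scatter and no consistent difference across the three experiments.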